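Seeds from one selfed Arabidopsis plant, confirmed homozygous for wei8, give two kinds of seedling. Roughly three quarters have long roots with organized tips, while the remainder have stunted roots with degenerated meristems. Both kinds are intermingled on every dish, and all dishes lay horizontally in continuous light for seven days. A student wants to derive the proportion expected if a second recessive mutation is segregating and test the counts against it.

A heterozygous parent transmits the second mutation through half its gametes, so 1/2 × 1/2 = 1/4 of offspring are homozygous.

Could wei8 alone explain the damage? It can cause degeneration on vertical plates after three dark days and four light days. These dishes stayed flat and lit, where wei8 is mild, so the ordinary genetic reading stands.

For N seedlings, expect N/4 affected and 3N/4 healthy. Sum (observed − expected)²/expected over both classes. A value below 3.84 is consistent with one recessive locus at the 5% level.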